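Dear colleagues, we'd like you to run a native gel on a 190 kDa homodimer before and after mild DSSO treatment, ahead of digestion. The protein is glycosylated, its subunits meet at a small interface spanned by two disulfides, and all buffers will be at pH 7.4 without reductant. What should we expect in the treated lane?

Expect the dimer, perhaps with slightly altered mobility. A small interface facing a separation does give us pause, because processing can remove loosely attached partners. Urea treatment, for instance, can impair a protein's import into mitochondria, probably by stripping off its helpers. After DSSO, a weakly associated complex can split on a native gel while remaining whole in solution, and then size exclusion should decide its fate.

That requires a contact held only by noncovalent forces. Your subunits are joined by disulfides, which neither DSSO nor electrophoresis without reductant will break. We'll run the two lanes side by side as usual, and if the treated one shows a clean dimer, you can proceed to digestion.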